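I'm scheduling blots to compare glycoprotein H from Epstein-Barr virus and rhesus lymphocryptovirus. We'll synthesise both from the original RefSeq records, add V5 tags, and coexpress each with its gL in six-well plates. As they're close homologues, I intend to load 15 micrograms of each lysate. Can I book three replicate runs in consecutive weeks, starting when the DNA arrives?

Your loading and your calendar both assume that the deposited sequences are the real ones. A gene built from a record faithfully includes its errors, and similarity scores hide small ones: five wrong residues in 700 still leave over 99% identity.

In your case, expect a much fainter rhesus band in all three weeks, looking just like a reproducible species difference. That RefSeq gH contains a probable assembly error near residue 614. It leaves the reading frame intact, removes a cysteine and badly reduces expression. Matched constructs can't justify expecting equal signals from an unverified reference, and extra lysate won't mend the protein.

Put sequence work first on the calendar. Compare the record, residue by residue, with the independent long-read sequence of that strain and several homologues, then order the resequenced version. Use week one for a pilot of both rhesus versions beside the Epstein-Barr protein, all with gL. Load equal total protein with a dilution series, and book the replicates once you know which loads give unsaturated bands.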